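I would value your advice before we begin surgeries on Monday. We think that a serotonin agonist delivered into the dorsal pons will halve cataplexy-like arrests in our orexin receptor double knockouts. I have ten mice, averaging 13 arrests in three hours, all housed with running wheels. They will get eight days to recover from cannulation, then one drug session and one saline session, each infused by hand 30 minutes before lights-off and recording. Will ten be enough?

Most people would knock half off the baseline for surgery, calculate that eight mice suffice, and go ahead. Unfortunately, cannulating the pons and infusing saline that close to recording can cost about nineteen arrests in every twenty, even with wheels available. Expect roughly 0.65 per control session.

Put that into n = 7.85 × [1/m + 1/(Rm)] / (ln R)², taking m as saline arrests per mouse and R as 0.5. You would need about 76 mice for 80% power at two-sided 5%. Retaining 10% of baseline still requires 38, and retaining 2% nearly 190.

I would make Monday's surgeries a pilot, particularly as this estimate has little evidence behind it. Compare each animal's existing count with one after recovery alone and one after saline. If the implant accounts for the loss, try waiting longer. If infusion does, try habituation or remote delivery. Palatable food is another possibility, although none of these remedies is validated.

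Start the agonist only when negative binomial simulation of your new counts supports it. Ten mice need at least five saline arrests each, summed over sessions, with equally many drug sessions.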